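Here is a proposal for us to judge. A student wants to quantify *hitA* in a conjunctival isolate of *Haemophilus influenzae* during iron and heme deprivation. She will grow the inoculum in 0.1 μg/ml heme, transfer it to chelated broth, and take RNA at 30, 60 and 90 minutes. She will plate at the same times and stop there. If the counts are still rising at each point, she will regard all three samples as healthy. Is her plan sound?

Colony counts tell you how many cells recover on agar, and they tell you nothing directly about RNA quality. In some strains of this species, an inoculum grown in low heme looks normal for about 90 minutes of starvation, yet its RNA yields at that peak are already too erratic for Q-PCR. The drop over the next hour can be as little as a third. Our student would have stopped plating before it appeared, so her plan is not sound as written.

The cause is too little heme in the inoculum. Perhaps the cells need it to keep respiring, and perhaps some of the scatter comes from extracting so little material. Could she just rely on the 60-minute sample? The evidence on timing is thin, so she would have to check that RNA too.

Here is what she should do. First, she grows three independent inocula at 0.1 μg/ml heme and three at 2 μg/ml, for two hours at 37°C in brain heart infusion with 10 μg/ml β-NAD. Second, she washes each once in phosphate-buffered saline with 0.1% gelatin. Third, she puts about 2 × 10⁷ CFU/ml into the same broth with β-NAD, 150 μM deferoxamine and no added heme, and runs a replete control alongside. Fourth, she plates every 30 minutes through 150 minutes, which takes her more than 40 minutes past her last sample. Fifth, at every RNA time point, she measures yield, spike-in recovery and *hitA* relative to *gyrA*.

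Now, how does she choose? Uneven spike-in recovery means she must first repair the extraction or use more input. If the low-heme inoculum gives consistent RNA and clear regulation, she keeps it, even with a late dip. If it doesn't, she adopts 2 μg/ml, which preserves viability and steadies the transcript data in sensitive strains. Should that fail too, despite good recovery, she should try more heme in the inoculum or shorter starvation.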